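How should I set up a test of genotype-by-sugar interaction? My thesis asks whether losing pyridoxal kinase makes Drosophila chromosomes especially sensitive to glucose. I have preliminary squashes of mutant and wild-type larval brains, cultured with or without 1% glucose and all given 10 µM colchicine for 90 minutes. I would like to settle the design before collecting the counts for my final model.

Keep your four groups, but add tyrosine to all of them. Although they receive the same colchicine, they do not arrest equally. Expect around two in five mitotic cells in the glucose-treated mutant to retain a spindle, which may cost you scorable metaphases in the group your interaction depends on most. Tyrosine cuts this resistance by about half.

1. Dissolve tyrosine at 1.7 mM (0.31 mg/mL) in warm 0.7% NaCl, since it is poorly soluble. Cool the solution and add fetal bovine serum to 10%.
2. Set up each genotype with and without 1% glucose, using 2 mL per dish. Include an extra dish of mutants with glucose but no tyrosine.
3. Incubate for four hours at 25°C, adding colchicine to 10 µM in the same dish at 2.5 hours. Follow with hypotonic treatment and fixation.
4. Look for anaphases, which indicate failed arrest. Immunostain parallel brains for tubulin and find the fraction of mitotic cells with spindles. Some will remain even with tyrosine.
5. Aim for 800 metaphases from at least eight brains per group. For each brain, calculate 100 × aberrations / metaphases. If shattering makes counting impossible, switch every group to the percentage of cells with aberrations.

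Then fit your interaction with brains as the replicates.

Do not substitute pyridoxal phosphate. At 1 mM it improves arrest about as much, but it also suppresses breakage and would shrink the effect you want to estimate. It belongs only in a rescue control. Stronger or longer colchicine treatment has not been tested.

You can keep your preliminary counts, because tyrosine improves spindle depolymerization without detectably changing breakage. Support for that last point is limited, which is why you score the extra dish. The resistance is also established for only one allele, so let the tubulin staining tell you how yours behaves.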